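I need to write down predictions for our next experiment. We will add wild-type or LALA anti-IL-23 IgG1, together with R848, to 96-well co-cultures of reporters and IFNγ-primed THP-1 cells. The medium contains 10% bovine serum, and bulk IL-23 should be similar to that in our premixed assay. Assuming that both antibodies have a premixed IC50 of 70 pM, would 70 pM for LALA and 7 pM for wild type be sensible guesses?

Both guesses assume that a target made on the spot is as easy to neutralize as one mixed with antibody beforehand. Premixing lets binding finish before the receptors get a chance. With ongoing secretion, new molecules appear close to those receptors for hours, and similar bulk levels probably conceal a much more demanding task. Any gain from holding the inhibitor at the source may be spent just meeting that demand.

In your wells, CD64 can hold wild type on the IL-23 producers, while LALA remains in solution. Your tenfold ratio is reasonable, but both numbers are likely to be about ten times too low. A dilution series built around them could miss LALA's plateau, and normal results would look like two failing antibodies.

Write down about 70 pM for wild type and about 700 pM for LALA, allowing 350 to 1,400 pM for the latter. Anchoring appears to preserve soluble-assay potency without bettering it, and the silenced antibody is the one that moves. These sizes come from limited experience with this system, so use them to set the range. Run twelve threefold dilutions from 100 nM, read at the peak of an antibody-free time course, and average log IC50s across experiments. Report both shifts from baseline, because the ratio alone won't show which antibody changed.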